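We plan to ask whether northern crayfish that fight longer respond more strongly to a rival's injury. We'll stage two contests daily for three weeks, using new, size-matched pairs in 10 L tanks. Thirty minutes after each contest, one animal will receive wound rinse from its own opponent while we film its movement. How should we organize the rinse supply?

**Best answer:** A long run of repeated preparations makes me ask whether storage is being dismissed too quickly, since signals often outlive supposedly ruinous handling. Tissue sections discarded after a color stain, for example, can still yield good protein profiles. Similarly, crayfish rinse can last about a month frozen, sparing daily donors, though mixed reports mean that such stock needs testing against water.

But durability helps only if one preparation can serve later trials. Each of your donors must be alive for its contest and supplies one recipient half an hour afterward. However well its rinse would freeze, prepare it fresh. Chill the opponent for ten minutes, kill it without anesthetic, and flush the cuts with 100 mL of water. Filter, dilute tenfold, and deliver 20 mL.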